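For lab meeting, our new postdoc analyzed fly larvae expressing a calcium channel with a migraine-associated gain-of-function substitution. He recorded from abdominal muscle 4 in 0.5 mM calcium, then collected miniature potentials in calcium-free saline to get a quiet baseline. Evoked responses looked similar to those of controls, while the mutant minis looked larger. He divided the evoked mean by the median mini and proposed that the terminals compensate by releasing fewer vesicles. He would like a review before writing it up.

The apparent compensation could come entirely from the denominator. Calcium-free saline suppresses giant events in such mutants, as do tetrodotoxin and BAPTA-AM, but the surviving minis can still be well above the single-vesicle size, probably because some contain several vesicles. Taking the median does not cure this. He could be missing something like 40% of the release.

He needs a new set of recordings. In each, he should first measure the mean evoked potential, V, at 0.5 mM. He should then switch to about 0.14 mM calcium, without tetrodotoxin, and adjust until roughly four of every five stimuli fail. This adjustment matters most and must be made for each genotype. Mutants can still average more than two vesicles at 0.14 mM and may need 0.1 mM or below. At the target rate, about nine successes in ten should be unitary.

Several hundred shocks will give the necessary 100 or so successes. The shocks must be well above threshold, or an unexcited nerve will pass for failed release, and only events at the evoked latency should count. In the amplitude histogram, the center of the first peak past the failures gives q. Averaging all successes would let multiples back in.

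Quantal content in the dilute saline is m_low = ln(trials/failures), which holds only there and requires plentiful failures. For 0.5 mM, he should use m = V/[q(1 − V/D)], where D is reversal potential minus resting potential. This roughly corrects nonlinear summation and assumes comparable resting potential and input resistance in the two baths.

Further calcium reduction should add failures and thin out large responses without shifting the peak. The low-calcium mean, with failures entered as zero, divided by m_low should also come near q. An excess suggests nonindependent release.

He should not assume 0.7 mV, since the normal first peak is known from one mutant and the multivesicular evidence is indirect. If his q matches control minis, the enlarged minis are probably multiples. If it stays high, the quanta may really be larger, and if it matches the mutant minis, the ordinary ratio is adequate.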